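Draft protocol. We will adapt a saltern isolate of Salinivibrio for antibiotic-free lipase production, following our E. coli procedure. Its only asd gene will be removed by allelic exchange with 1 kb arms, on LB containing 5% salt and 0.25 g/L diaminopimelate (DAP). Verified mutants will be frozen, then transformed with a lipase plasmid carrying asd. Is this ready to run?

Comments. Between deletion and transformation, the cells rely on a delivery route validated in another organism. Barriers differ, and material can be bathed in a compound that never reaches the place it is needed. Fungal walls soaked in a signal-boosting radical can show no magnetic resonance enhancement until ground in it, probably for this reason.

If your isolate's envelope excludes DAP, mutants will be unable to build walls, and the isolate will seem hard to edit. In its relative Vibrio natriegens, added DAP appears not to replace synthesis, possibly owing to poor import. That is only grounds for suspicion here, but I would complement before deleting:

1. Introduce constitutive asd on a plasmid compatible with the editing vector and free of the homology arms.
2. Delete the chromosomal gene on salted medium, maintaining selection for that plasmid.
3. Edit an empty-vector strain on DAP in parallel. Deletions in both strains would show that feeding works, while deletions only with complementation would suggest that it fails.
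4. Identify mutants by sequencing and PCR from outside the arms, since complemented cells won't be DAP-dependent.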